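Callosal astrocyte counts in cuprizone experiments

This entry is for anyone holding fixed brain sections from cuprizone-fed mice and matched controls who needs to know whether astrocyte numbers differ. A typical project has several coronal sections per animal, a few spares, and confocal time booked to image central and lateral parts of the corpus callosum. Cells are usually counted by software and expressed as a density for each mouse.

1. Fix the sampling positions and treat midline and lateral fields separately. S100B detects almost all GFAP-positive cells at the demyelinating midline but may overlook a third or more laterally, including in controls.

2. Provisionally choose GFAP for demyelinated lateral fields and S100B with SOX10 exclusion for the midline. Easy segmentation cannot compensate for unstained cells.

3. Test that choice in every group, because the supporting evidence is limited. Label spares for GFAP, S100B, SOX10 and DAPI, and record SOX10-negative cells as GFAP-only (G), S100B-only (S) or dual (B).

4. Divide S+B by G+S+B for S100B coverage, and G+B by the same sum for GFAP coverage. Adopt the marker that is consistently high, since unequal coverage distorts comparisons. Both figures are best cases that ignore doubly unlabeled astrocytes.

5. For GFAP, score a three-dimensional shell around each nucleus and require a connected soma or processes, because fibers brush past other cells. Use blinded manual counts to verify or replace automation.

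6. Report marker-positive cells. Reactivity increases GFAP, so claims about total number need an independent marker.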